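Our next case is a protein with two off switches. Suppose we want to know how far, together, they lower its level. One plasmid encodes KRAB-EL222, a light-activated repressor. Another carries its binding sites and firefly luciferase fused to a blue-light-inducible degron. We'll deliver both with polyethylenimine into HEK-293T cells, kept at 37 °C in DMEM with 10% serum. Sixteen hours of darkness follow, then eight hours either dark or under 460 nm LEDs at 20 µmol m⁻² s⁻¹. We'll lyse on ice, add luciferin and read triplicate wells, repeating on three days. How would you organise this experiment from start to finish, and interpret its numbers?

I start with what each switch can do. KRAB-EL222 cuts new transcription but leaves existing mRNA and luciferase to decay over hours, while the degron removes protein without stopping its replacement. Together they should lower the level further than either alone.

Could the light itself lower the signal? At 460 nm, this photon flux is about 0.5 mW/cm², or 15 J/cm² over eight hours. Riboflavin in DMEM can generate some peroxide, but this is gentle illumination, with little heating, and serum offers some protection. Luciferase has no blue-absorbing chromophore, and luciferin arrives only after lysis. To mimic a severalfold knockdown, light would have to eliminate most of the cells' output, whereas I expect a small effect at most. An unresponsive reporter, which I need as a baseline anyway, will measure it.

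I would therefore transfect four combinations: neither switch, repressor only, degron only and both. I'd keep the reporter promoter identical and balance total DNA with empty vector. Each transfection mix would be split between matched light and dark plates, in triplicate wells. After sixteen dark hours, I'd illuminate one plate for eight, checking intensity at the cells and handling both under dim red light. Then I'd lyse them together on ice and read with luciferin, ATP and magnesium at a fixed delay, subtracting untransfected background.

For each construct and day, I'd divide the light mean by its own dark mean, since the fusion and repressor may alter dark expression, and report those dark levels too. I'd then divide by the no-switch ratio, which should be near one, and summarise across the three days. A corrected ratio of 0.1 would mean about 90% less reporter. If the single switches left, say, 0.5 and 0.3, roughly 0.15 would be consistent with independent action. I expect the combination to give the deepest reduction, probably severalfold or more, and would read that as real optogenetic knockdown.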